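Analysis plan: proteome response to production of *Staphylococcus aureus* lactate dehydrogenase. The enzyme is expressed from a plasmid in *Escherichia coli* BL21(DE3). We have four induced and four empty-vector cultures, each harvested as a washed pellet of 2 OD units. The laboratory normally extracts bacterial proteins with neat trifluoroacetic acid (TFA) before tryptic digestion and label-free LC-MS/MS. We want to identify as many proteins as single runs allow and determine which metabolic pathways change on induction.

The usual approach is a brief TFA extraction, whose weakness is that it can kill every cell and give a normal protein yield while still delivering a shallow proteome. That happens with *S. aureus* cells, which may give only about a third as many peptide identifications as they do after bead-beating. An untested species therefore needs a paired comparison of the two methods.

Here, only the expressed gene is staphylococcal. The cells being lysed are *E. coli*, for which TFA rivals bead-beating, so we will use the routine extraction without a lysis pilot.

1. Treat each pellet with 50 µL of neat TFA for 5 minutes at 55 °C in a fume hood.
2. Neutralise with 450 µL of 2 M Tris base.
3. Reduce, alkylate, dilute, digest and desalt as usual.
4. Inject equal peptide amounts in randomised order with identical acquisition settings.
5. Search against the host proteome, plasmid-encoded proteins and common contaminants.
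6. Compare normalised log intensities between groups, correct for multiple testing, and assess pathway enrichment against all quantified proteins.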